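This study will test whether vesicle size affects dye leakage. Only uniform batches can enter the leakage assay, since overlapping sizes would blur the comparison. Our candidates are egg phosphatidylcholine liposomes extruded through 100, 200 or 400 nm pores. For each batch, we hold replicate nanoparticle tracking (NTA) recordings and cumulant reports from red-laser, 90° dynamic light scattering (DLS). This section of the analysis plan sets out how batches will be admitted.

NTA data arise from following vesicles individually, whereas DLS data arise from their pooled scattered light. Despite that difference, admission will rest on unconverted NTA counts. With our optics, thin-shell intensity weighting peaks near 225 nm and vanishes near 350 nm, which probably suppresses the tails. A batch with a polydispersity index (PDI) near 0.2 could slip under the customary 0.1 cutoff and enter the assay.

Tracks will be fitted by iterative maximum likelihood, beginning with equal bin probabilities and ending once chi-squared for the mean squared displacement histogram changes by under 1%. We will not impose a lognormal, which also tends to narrow the result. With pᵢ as the number fraction at diameter dᵢ, the mean is m = Σpᵢdᵢ and the relative variance is Σpᵢ(dᵢ − m)²/m².

A batch will qualify only if both this relative variance and its PDI stay below 0.1 across replicates. Other batches will be extruded again and remeasured. Leakage will be reported against m and the DLS diameter, each labelled by weighting, with m expected to be similar or somewhat smaller.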